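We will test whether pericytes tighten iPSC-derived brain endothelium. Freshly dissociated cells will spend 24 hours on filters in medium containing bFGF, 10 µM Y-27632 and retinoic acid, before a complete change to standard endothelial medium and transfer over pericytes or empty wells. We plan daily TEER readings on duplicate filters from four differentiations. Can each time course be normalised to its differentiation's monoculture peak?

**Review.** A difference in media is the usual objection to coculture, but both arms receive the same one. Your reference value does come from recently handled cells, and a ratio misleads when handling harms one group more than another. Fragile yeast mutants that die in saline diluent, probably osmotically, can skew survival ratios in this way.

The equivalent here would be a monoculture left at half its resistance by replating, with pericytes earning false credit for restoring it. That arises when cells, even fresh ones, are seeded without ROCK inhibitor. Your first-day medium supplies one, Y-27632, at the right dose and duration, and it is gone before coculture starts.

Normalise as proposed. Subtract the blank, multiply by filter area, average the duplicates, and treat each differentiation as one replicate, giving absolute peaks with the normalised curves.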